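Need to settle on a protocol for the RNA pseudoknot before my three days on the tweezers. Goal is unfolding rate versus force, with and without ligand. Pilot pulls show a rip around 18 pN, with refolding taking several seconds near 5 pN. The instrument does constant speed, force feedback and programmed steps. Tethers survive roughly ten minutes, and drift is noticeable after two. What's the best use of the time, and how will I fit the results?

I'd use force jumps, which give rates directly and keep each cycle short compared with the drift.

- Spend the first morning on ramps with and without ligand, then choose five forces giving lifetimes of roughly 0.2 to 10 seconds, starting around 14 to 18 pN.
- Refold at 3 pN for 15 seconds, jump, and hold under feedback until unfolding or 30 seconds. Check step sizes for incomplete folding, and rezero every two minutes.
- Collect 50 to 100 events per force across several tethers, alternating no ligand and saturating ligand daily at fixed magnesium.

Fit exponentials by maximum likelihood, counting timeouts as censored, then fit ln k = ln k0 + FΔx/kBT, bootstrapping by tether. If lifetimes prove too widely spread, use ramps at three speeds with the Dudko-Hummer-Szabo transformation.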